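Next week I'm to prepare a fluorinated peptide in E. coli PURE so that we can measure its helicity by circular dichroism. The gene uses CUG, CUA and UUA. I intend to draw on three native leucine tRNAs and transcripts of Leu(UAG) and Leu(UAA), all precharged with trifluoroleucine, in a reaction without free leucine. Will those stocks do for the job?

This combination would worry me if I were giving the leucine codons different meanings. It shares codons more than a full transcript set does, even on mS12 ribosomes, and I'd then want five transcripts along with those ribosomes. But every one of my leucine tRNAs carries trifluoroleucine. Whichever reads a given codon, the peptide comes out the same, so sharper discrimination buys me nothing. I'll charge the existing stocks, translate on ordinary ribosomes, confirm the mass as usual and send the purified peptide for its spectrum.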